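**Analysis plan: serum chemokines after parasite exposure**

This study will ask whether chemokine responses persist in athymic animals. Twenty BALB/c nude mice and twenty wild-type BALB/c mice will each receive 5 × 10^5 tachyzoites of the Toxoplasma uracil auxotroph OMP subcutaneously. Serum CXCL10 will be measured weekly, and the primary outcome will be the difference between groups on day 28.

Survival to day 28 will not be inferred from uracil dependence, because OMP multiplies without reverting in C57BL/6 Rag1−/− mice, where 10^6 intraperitoneal tachyzoites are fatal in two to three weeks.

Four mice per genotype will first receive the planned injection and be followed for 28 days under humane endpoints. Parasites from sick animals will be counted, washed and recultured with and without uracil. Unsupplemented growth will trigger stock replacement. Illness or rising counts with auxotrophy intact will trigger a new pilot at another dose or with another strain. Otherwise, full enrollment will proceed.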